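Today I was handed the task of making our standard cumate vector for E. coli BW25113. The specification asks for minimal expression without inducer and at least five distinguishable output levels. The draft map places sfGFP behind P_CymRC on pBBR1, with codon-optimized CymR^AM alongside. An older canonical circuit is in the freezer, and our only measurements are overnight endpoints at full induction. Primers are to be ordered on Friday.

Nothing in the specification rewards sensitivity to tiny doses, which would be the reason to keep CymR^AM. With this backbone, its two substitutions bring more background and less room for intermediate settings.

So Friday's order needs primers that return Gly110 to serine and Val171 to alanine. A171V contributes most, but S110G causes leak by itself too, so both must go. I will preserve the promoter and the rest of the optimized cassette, because that hybrid should shut off better than even the freezer circuit.

To verify it here, I will move both parents and the hybrid onto one backbone and titrate from 2 to 200 µM, with a solvent control and higher doses if needed to saturate. After subtracting blanks from each reading, I will divide fluorescence by OD600. I want separate figures for the floor, the ceiling and the usable dose interval.

Before distributing the vector, I will run an uninduced western and test a LacZ version in a lacZ-deficient host against an enzyme-free control. Some activity will probably remain, and users who cannot tolerate it should test single-copy integration.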